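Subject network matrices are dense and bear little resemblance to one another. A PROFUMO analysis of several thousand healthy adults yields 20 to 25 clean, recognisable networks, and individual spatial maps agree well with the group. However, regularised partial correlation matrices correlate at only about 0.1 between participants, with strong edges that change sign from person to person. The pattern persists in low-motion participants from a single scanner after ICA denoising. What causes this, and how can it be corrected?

The likeliest cause is too few modes. A broad network contains temporally distinct subcomponents, and forcing them into one time course probably creates spurious edges that vary between people, even though the maps look excellent.

Refit with stochastic PROFUMO (sPROFUMO) at 100 and 150 modes. This keeps the broad networks and adds overlapping subcomponents, usually giving sparser, much more consistent matrices, though this is less certain without subsecond sampling. Count the surviving modes, because classic PROFUMO can eliminate all but about 40. Switching versions may not suffice, so also smooth to about 5 mm FWHM, evenly across cortex and subcortex, and skip subject-level SVD reduction.

The group prior can also raise similarity, so regress time courses from the data without it and check that split halves identify individuals. Choose dimensionality by cross-validated prediction of a trait outside your main analysis.

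While that runs, rule out unstable covariance inversion. Take about 100 participants and compare full and partial correlations, both between people and between halves of each scan, and inspect the covariance eigenvalues. Consistent full correlations with erratic partials and tiny eigenvalues suggest too little regularisation. Remove empty, duplicate and artefactual modes before inversion, keeping genuine subcomponents. Then standardise the time courses and sweep the ridge penalty from about 0.01 to 1 or higher, or shrink each covariance towards the group mean. Choose by split-half reliability of individual differences, because enough shrinkage makes everyone look alike.

If full correlations are also inconsistent, run dual regression with the group maps. Sensible matrices from that point to PROFUMO's temporal estimates or their export. Check the TR and haemodynamic settings, and which time courses you loaded. Compare with the model's own subject precision matrices too, as these borrow strength from the group. Convert them by dividing each off-diagonal element by the square root of the product of its two diagonal elements and reversing the sign, without inverting again.

If matrices are reliable within people but disagree between them, also check bookkeeping. Dropping or sorting modes separately for each person, or flipping time course signs, scrambles edges while leaving the maps intact. Confirm that every subject uses the same mode indices.

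Should the partial correlations stay unreliable after refitting, the scans may be too short to support them. Use full correlations or tangent-space estimates with shrinkage, and keep the spatial maps, which remain useful measures of individual differences.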